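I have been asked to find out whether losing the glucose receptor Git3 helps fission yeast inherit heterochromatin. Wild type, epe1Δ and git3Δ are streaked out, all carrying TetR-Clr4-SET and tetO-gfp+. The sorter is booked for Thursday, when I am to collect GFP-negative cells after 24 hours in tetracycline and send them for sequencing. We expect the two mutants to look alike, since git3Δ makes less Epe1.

Before Thursday I need cytometry without tetracycline. Although git3Δ increases spreading at the mating-type boundary, it silences this reporter poorly from the outset, unlike epe1Δ. That rests on little evidence, so I will check our strains, setting the off gate at the 99th percentile of GFP-free cells and overlaying whole distributions with silenced and unsilenced controls. If git3Δ is shifted, I will report an initial silencing defect, with inheritance unresolved. Normalizing to time zero would still compare different chromatin states, so I could not sequence its late dark cells as a memory population.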